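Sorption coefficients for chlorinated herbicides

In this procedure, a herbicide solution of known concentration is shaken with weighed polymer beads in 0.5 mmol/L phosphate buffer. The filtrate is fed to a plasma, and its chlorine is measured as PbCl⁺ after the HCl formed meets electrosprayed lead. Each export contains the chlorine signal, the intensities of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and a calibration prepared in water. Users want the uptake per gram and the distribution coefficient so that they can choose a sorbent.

Correct filtrate concentrations using a chlorine standard measured in the buffer, and do not scale them by reagent ion intensity. In this buffer, that scaling can raise concentrations by roughly 30%. Beads that really removed a fifth of the herbicide would then seem to remove none.

1. Confirm that the electrospray contains lead, because these expectations depend on chloride selectivity. Screen substitutes for multiple charge, a first aqueous chloride formation constant with log K above 1 and above that for nitrate, and limited hydrolysis. Check nitrite binding too. Then compare sensitivity, both alone and divided by total reagent intensity including hydrates.

2. Inject a fixed herbicide concentration at several phosphate levels from zero to 0.5 mmol/L. Record S, the net chlorine response relative to that in water, and f, the fraction of original reagent ions surviving. This step matters most, because reagent depletion is typically about three times the chlorine loss.

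3. Scan widely for PbH₂PO₄⁺. This product probably still ionizes HCl, which would explain the gap, although that reaction is inferred.

4. If phosphate varies among filtrates, interpolate with S ≈ f + α(1 − f), fitting α, the apparent relative reactivity of the converted ions. Refit for each setup and matrix, since the relation is approximate and unvalidated.

5. Run electrolyte blanks and herbicide-free bead blanks, because both the lead salt and the beads can contribute chlorine. Subtract the background, then divide each apparent herbicide concentration by S to obtain the equilibrium concentration, C.

6. Verify recovery in spiked filtrates. Lead's tolerance is not established for complex leachates or stronger phosphate buffers.

7. Calculate uptake as q = (C₀ − C)V/m, where C₀ is the starting concentration, V the solution volume and m the bead mass. Report the distribution coefficient as q/C. An inflated C both shrinks the numerator and enlarges the denominator, so finish the checks before comparing sorbents.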